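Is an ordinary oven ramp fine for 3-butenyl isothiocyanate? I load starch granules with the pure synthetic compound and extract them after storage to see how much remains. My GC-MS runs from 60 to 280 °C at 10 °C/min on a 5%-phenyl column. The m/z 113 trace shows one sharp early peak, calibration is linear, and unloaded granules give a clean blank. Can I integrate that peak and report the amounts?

Yes, keep your ramp and integrate that peak.

This compound needs extra care when the extract also contains sulforaphane, as broccoli extracts often do. Heat converts sulforaphane into 3-butenyl isothiocyanate. Conversion in the inlet inflates the normal early peak, while conversion along the column produces a broad hump ahead of sulforaphane. For such samples, you would hold the oven at 150 °C until sulforaphane had eluted.

Your granules were loaded with the pure synthetic compound, so there is no sulforaphane to convert. The peak represents material that was already in the vial, and adding a long hold would only slow your sequence.

Add the same amount of internal standard to samples and calibrants, confirm the peak by its retention time and spectrum, and read each concentration from the area ratio. Multiply by extract volume and any dilution factor, then divide by granule mass. Check extraction recovery as usual, keep the vials capped because the compound is volatile, and express each result relative to freshly loaded granules.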